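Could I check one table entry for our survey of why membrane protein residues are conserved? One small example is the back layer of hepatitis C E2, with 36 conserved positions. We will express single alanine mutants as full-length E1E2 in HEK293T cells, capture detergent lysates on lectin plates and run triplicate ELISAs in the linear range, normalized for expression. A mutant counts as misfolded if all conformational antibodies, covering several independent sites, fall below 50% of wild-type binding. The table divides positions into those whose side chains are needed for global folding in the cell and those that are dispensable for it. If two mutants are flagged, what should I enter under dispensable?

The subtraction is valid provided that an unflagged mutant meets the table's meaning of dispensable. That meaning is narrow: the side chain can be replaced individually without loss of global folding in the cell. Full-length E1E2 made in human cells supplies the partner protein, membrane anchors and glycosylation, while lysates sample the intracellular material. What if a mutant bound the antibodies poorly while in its membrane, but well after detergent extraction and lectin capture? It would be counted as dispensable in every replicate, because all the measurements are made after those steps. Removing the membrane changes the protein's surroundings, and capture need not sample every form equally, so nothing in the design excludes this.

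One might reasonably expect such cases to be rare, and for most of E1E2 they are. The back layer is an exception that could not have been predicted and emerged only when both formats were tested experimentally. Its mutants often retain binding as captured lysate yet lose it across the conformational panel in cells, enough to turn an apparently tolerant region into a sensitive one. Why is unknown, and the comparison rests on limited evidence. Staining the same constructs in cells would expose the discrepancy without any new mutagenesis.

Leave the entry pending, as the ELISA may substantially undercount positions needed for folding. Repeat the antibody panel on the 34 unflagged mutants by flow cytometry of fixed, permeabilized cells, and call a position dispensable only if it passes there too.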